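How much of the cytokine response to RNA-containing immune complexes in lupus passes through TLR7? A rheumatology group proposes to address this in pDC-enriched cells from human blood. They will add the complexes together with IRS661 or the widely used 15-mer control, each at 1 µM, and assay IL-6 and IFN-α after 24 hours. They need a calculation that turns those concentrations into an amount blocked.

Let V be the cytokine concentration with complexes and vehicle. IRS661 removes an amount B, leaving V − B. The control contributes its own effect, C, giving V + C. Subtracting the inhibitor well from the control well yields B + C, which equals the amount blocked only when C is zero. Finding C requires vehicle wells.

In C57BL/6 mouse marrow-derived pDC cultures, C is positive for IL-6 with influenza or polyU, though near zero for IFN-α, when the 15-mer is used at 1 µM. The 15-mer also induces both cytokines alone. Whether human cells react likewise is unresolved, so C must be measured separately for each readout.

Take an equimolar, fully phosphorothioated IRS661 scramble as the starting candidate, recognizing that it too needs proving in human cells. Compare vehicle, 15-mer and scramble at 1 µM, with and without complexes, and calculate C = control − vehicle for both cytokines at 24 hours.

If C is positive, change the control. If it is negative, change it or retest with control and IRS661 both reduced. Report B only when C is zero within assay precision throughout.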